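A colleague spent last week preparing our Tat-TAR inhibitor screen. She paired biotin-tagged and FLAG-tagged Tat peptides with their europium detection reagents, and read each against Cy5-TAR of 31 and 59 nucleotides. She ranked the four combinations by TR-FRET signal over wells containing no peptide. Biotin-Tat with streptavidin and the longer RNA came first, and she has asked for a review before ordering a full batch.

Rank the four combinations again by how much signal disappears with binding-site mutants and competitors. Bulge-deleted Cy5-TAR and tagged, arginine-substituted Tat should each push the 665/615 nm ratio toward background. Excess unlabeled wild-type partners should suppress it, whereas unlabeled mutants should leave it alone.

Her current ranking rewards nonspecific signal, which both streptavidin and longer TAR can supply and which would conceal inhibitors. Expect FLAG-Tat, europium anti-FLAG and the short hairpin to be fainter but displaceable. She should confirm that in her buffer before ordering.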